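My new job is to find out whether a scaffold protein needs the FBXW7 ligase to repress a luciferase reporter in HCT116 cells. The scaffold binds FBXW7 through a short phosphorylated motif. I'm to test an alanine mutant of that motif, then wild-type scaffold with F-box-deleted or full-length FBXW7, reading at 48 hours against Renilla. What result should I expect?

These look like separate lines of evidence, yet each takes the same contact point out of service. Any other protein needing that contact could be locked out both times.

If the motif matters, I expect repression to weaken with the alanines and probably with the fragment, whether or not FBXW7 does the repressing. I could end up proposing ubiquitination where none is involved. An inert full-length receptor wouldn't reassure me, since it might spend less time bound. Vpu's dependence on β-TrCP has this ambiguity, and direct tests differ between labs. I can't tell whether my scaffold has other motif partners, so I need to check.

I'll describe these results as motif dependence and test the ligase by knocking out FBXW7 through an exon shared by all its isoforms. Repression that outlasted siRNA could just reflect leftover receptor. I'll compare wild-type and mutant scaffold in parental, knockout and add-back cells, normalising each to its own no-scaffold wells. A wild-type advantage that survives knockout would point to an FBXW7-independent role. I'll claim ligase dependence if that advantage vanishes and returns on add-back.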